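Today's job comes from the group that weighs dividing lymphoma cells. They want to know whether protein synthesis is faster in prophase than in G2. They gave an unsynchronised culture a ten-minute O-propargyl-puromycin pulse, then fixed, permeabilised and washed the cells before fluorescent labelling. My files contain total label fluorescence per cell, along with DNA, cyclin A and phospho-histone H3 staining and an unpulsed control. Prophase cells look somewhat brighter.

Most people would simply divide prophase fluorescence by G2 fluorescence, and that is right here. Had I been given buoyant mass slopes, solutes entering during mitotic swelling could have inflated the answer, and I would want swelling blocked with translation shown to be unchanged. But this signal comes from label attached to nascent protein in washed cells, and extra solute adds nothing to it. I will gate prophase as positive for both markers, subtract the unpulsed background, normalise to G2 within the sample, and report the ratio as relative protein synthesis.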